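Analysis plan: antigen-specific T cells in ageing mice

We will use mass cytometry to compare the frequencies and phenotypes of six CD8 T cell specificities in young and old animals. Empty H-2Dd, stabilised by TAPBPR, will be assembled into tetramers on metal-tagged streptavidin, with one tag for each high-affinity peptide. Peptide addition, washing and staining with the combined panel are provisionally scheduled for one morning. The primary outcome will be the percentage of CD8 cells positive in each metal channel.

These tetramers begin with TAPBPR bound to H-2Dd, which makes a single morning insufficient. One-hour loading leaves chaperone that washing cannot clear, and half-maximal staining needs about 2.5-fold more reagent than after overnight loading. This is established for one peptide, so we will verify each metal-tagged preparation. Each will be loaded overnight, washed alone, and examined by SDS-PAGE beside a no-peptide control. A washed aliquot, offered another high-affinity peptide, must fail to stain that peptide's T cells. Only preparations without a TAPBPR band or detectable exchange will enter the panel.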